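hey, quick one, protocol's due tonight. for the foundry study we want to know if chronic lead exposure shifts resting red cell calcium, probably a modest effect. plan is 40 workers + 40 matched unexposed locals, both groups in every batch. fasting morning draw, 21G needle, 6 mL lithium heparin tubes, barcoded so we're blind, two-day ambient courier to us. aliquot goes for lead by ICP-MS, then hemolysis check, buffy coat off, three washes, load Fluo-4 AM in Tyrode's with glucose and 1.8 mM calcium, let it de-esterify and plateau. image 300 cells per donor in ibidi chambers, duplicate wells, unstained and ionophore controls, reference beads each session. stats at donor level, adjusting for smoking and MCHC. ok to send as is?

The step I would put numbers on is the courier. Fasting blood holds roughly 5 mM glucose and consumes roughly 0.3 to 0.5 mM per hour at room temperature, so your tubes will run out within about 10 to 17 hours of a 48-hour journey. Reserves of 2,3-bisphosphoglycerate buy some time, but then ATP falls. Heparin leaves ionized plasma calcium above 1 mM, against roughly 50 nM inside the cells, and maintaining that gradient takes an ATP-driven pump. Resting calcium is therefore likely to read high, even without hemolysis. Why does ambient heparin seem so safe? It avoids chelating calcium or chilling the pumps, but that reassurance assumes the fuel lasts. Shared batches cannot cancel the damage if lead-exposed cells tolerate starvation differently, and a plateau in Tyrode's does not prove recovery.

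Before sending, switch the calcium samples to fully filled citrate-phosphate-dextrose-adenine (CPDA) tubes shipped at about 4°C, protected from freezing. This supplies glucose and slows its consumption, while your Tyrode's restores external calcium. Findings on storage are mixed, so compare a few workers and controls fresh and after 48 hours, accepting the delay only if drift is small beside your expected effect.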